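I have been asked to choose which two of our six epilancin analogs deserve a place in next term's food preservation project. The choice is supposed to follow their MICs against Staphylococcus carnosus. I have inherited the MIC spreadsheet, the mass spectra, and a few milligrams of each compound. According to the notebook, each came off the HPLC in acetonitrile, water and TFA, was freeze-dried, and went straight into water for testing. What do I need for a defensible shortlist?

I cannot rank these yet. Trifluoroacetate survives freeze-drying and can make epilancins seem much weaker without itself affecting growth, so I might discard a good analog because of its counterion. Adjusting the spreadsheet for salt weight would not repair that. I will lyophilize all six identically from 2 mM HCl at least three times, then dissolve them in water, measure their concentrations, and repeat the MICs. Since the evidence covers only epilancin 15X, I will include untreated portions at matched molarity. The shortlist will come from the exchanged samples.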